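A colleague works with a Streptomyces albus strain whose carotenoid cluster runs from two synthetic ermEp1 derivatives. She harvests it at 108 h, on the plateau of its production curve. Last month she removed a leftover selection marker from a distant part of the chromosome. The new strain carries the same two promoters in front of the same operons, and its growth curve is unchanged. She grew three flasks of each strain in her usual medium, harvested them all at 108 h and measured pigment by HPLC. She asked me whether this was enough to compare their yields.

Her design is sound. A shared harvest time becomes misleading when one strain uses a cluster's native promoters and the other uses replacements. Even strong, nominally constitutive ermEp1 derivatives can start production roughly half a day later and keep it going for days longer. The evidence for that is narrow, but it would justify sampling both strains every 12 h until each levels off, because the parent's best harvest time could catch the new strain partway through production.

Here, both strains have the same promoters driving the same operons. The 108 h harvest was established with those promoters already in place, and removing the marker has not altered growth. She has no reason to repeat the time course or build reporter fusions, and she can finish the comparison as usual.

1. Confirm that the flasks came from independent seed cultures of the same age and were extracted in the same way, protected from light.
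2. Check that the pigment peaks fall within the linear range of the calibration curve, and dilute and rerun any that are too high.
3. Convert each peak area to a concentration in the extract. Multiply by the extract volume and divide by the volume of culture extracted to get the titer.
4. Calculate the mean and standard deviation for each strain. Count each flask as one replicate, averaging any repeat injections first.
5. Report the difference between the means with a 95% Welch confidence interval, and state the medium and harvest time.

If the interval excludes any loss large enough to matter for her work, she can adopt the unmarked strain and keep harvesting at 108 h. If it is too wide to tell, she should grow more flasks and harvest them at that same time.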